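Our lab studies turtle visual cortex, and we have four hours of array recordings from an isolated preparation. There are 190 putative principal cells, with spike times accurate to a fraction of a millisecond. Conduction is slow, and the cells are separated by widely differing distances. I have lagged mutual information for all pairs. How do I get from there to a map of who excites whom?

Separate your high scorers by correlation sign before drawing anything. Predicting silence also earns information, so even excitatory cells can produce many high-scoring, anticorrelated pairs, most lacking a synapse.

Your delays probably vary, and a mismatched lag can make true excitation look negative. Therefore, scan lags in roughly 1 ms bins, take the score and sign at each pair's cross-correlation peak, and drop the negatives. When they crowd the tail, dropping them can increase detections severalfold at equal precision, more than background removal does. Combining this with scanning is untested, so verify it on simulated circuits.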